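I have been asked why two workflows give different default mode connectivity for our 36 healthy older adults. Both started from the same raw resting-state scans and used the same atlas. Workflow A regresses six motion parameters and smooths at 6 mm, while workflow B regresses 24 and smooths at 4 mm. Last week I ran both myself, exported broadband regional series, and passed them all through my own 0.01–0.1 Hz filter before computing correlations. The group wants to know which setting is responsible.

With series prepared elsewhere, a step named on the label may never have run. ABIDE's "filtered" NIAK files, for instance, duplicate the unfiltered ones. For such data I would compare variants, inspect spectra and match the filtering first. Here, though, I applied one filter to both sets myself, so they already match.

I can go straight to the documented differences. I'll rerun A with 24 motion parameters, then separately with 4 mm smoothing. After converting correlations with z = arctanh(r), I'll measure how far each change closes each person's gap.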